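Can a method take apart the thing it is meant to inspect? A protein complex treated with a chemical cross-linker may separate into halves on a native gel despite remaining whole in solution. Possibly the reagent weakens a contact without bridging it, and electrophoresis finishes the job.

Likewise, detergent left in every staining buffer can wash a protein off the edge of mature Toxoplasma cysts, suggesting that it has relocated. A short exposure leaves it in place. In each case, handling undoes an association before anyone records it.

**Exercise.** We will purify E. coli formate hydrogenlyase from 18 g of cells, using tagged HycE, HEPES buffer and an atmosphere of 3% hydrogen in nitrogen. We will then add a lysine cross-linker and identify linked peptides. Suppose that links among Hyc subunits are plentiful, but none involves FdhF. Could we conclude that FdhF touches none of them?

**Solution.** No, because the contacts are recorded only after extraction and separation. Purification stands where the gel and detergent stood, and FdhF is the easily displaced component. The plentiful links vouch only for the core, so we would be undercounting contacts.

For this particular complex, purification under hydrogen gives active hydrogenase that is nearly devoid of FdhF. Air damages the [NiFe] site but preserves some FdhF binding, and the reason is unproven. Perform everything from lysis through cross-linking in air, first confirming that FdhF co-elutes in HEPES. Then look for links to HycB and HycF, attributing them to the air-exposed enzyme.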